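Large T protein is put into mouse fibroblasts to keep them dividing, partly by inhibiting the damage regulator p53. It does that well, so the cells are often regarded as having no p53. Under severe, prolonged DNA damage they nevertheless induce its targets, probably because strong signalling overcomes the restraint.

Inducible gene deletion is likewise supposed to take a protein out of action. In kidney, though, long-lived cells hold on to the amino acid transporter LAT4 for weeks after its mRNA declines, and mice tested too soon may appear barely affected.

One protein is inhibited and the other is slow to disappear, but both remain capable after being written off.

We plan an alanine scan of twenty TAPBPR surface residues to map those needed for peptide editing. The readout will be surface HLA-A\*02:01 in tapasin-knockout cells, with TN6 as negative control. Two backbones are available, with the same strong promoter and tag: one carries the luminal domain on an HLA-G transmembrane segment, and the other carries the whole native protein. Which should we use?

Both the control and the scan depend on local damage extinguishing a protein's effect. A protein that is still present may keep working, particularly when pushed. TN6 is the counterpart of restrained p53, with high expression in place of intense signalling. As with the prematurely tested mice, a mild result would make something important look dispensable, although here the cure lies in the construct rather than the schedule.

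Native-format TN6 rescues well even though it cannot bind folded MHC-I, probably because it chaperones nascent molecules within the cell. In the HLA-G chimera, which reaches the surface, TN6 loses rescue.

1. Build the scan in the chimera.
2. Include wild type, TN6 and empty vector.
3. Calculate (mutant − vector)/(wild type − vector), and continue only if TN6 is near zero.
4. For low scorers, check total and surface TAPBPR, then confirm impaired exchange with purified ectodomains.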